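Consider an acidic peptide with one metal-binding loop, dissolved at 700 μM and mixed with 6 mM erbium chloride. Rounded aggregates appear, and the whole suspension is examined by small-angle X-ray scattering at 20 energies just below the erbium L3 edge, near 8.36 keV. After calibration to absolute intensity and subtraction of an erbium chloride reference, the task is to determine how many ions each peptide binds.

An ion can lie inside an aggregate without being bound to its peptide. Locally accumulated salt remains in the signal after reference subtraction, so a one-compound sphere may overstate binding about tenfold. The model must offer that erbium another place to be.

Divide the sphere's volume among peptide·Erₓ (φ₁), ErCl₃ (φ₂) and water. For solutes of density dᵢ, formula mass Mᵢ and electron count Zᵢ, calculate nᵢ = φᵢdᵢN_A/Mᵢ per cubic ångström. The contrast and metal density follow:

Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂),

n_Er = xn₁ + n₂.

Resolve the data into nonresonant, cross and resonant terms, and fit them jointly as Δρ²P, Δρ·n_Er·P and n_Er²P, with P the scaled form factor for lognormal spheres. The stoichiometry is x alone. It may modestly exceed one, because spare carboxylates also bind metal.

As both solutes share P, the answer depends on the permitted densities and fractions, and that dependence should be reported. The salt phase has not been observed directly. Test the result by measuring erbium and peptide in washed aggregates with ICP-OES and ultraviolet absorbance.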